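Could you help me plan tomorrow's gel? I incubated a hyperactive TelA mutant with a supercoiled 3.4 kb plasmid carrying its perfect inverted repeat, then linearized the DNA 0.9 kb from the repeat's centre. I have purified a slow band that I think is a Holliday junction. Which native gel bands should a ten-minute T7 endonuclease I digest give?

Expect mainly 2.5 and 0.9 kb, the individual arms. Even brief digests can split these junctions as though all four strands were cut, leaving the textbook two-arm products (3.4, 5.0 and 1.8 kb) secondary. Making the centre asymmetric will not reliably prevent this.

Run your purified band without nuclease, since ordinary telomere resolution gives the same arm lengths, and digest unreacted linear plasmid to exclude cutting of the site itself. If neither shows arms, their appearance supports a junction. The evidence is qualitative and overdigestion remains possible, so also try less enzyme.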